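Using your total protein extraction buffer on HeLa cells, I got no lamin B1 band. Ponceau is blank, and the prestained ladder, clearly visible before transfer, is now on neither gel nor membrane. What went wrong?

The transfer failed, most likely because the sandwich or leads were reversed and the proteins ran out into the filter paper and buffer. The ladder never touched the extraction buffer, so extraction can't explain its disappearance.

Rerun the lysate with the membrane on the positive side of the gel. For wet transfer, the order from the negative (usually black) side is sponge, paper, gel, membrane, paper, sponge. Check the cassette's orientation in the tank and the leads at the power supply too.

If the orientation was definitely right and you used PVDF, it may not have been activated. Wet it in methanol for 30 seconds, then equilibrate it in transfer buffer. Over-transfer is less likely, since the largest markers usually survive. For lamin B1, at about 66 to 70 kDa, use 100 V for 60 to 90 minutes in cold Tris-glycine buffer with 20% methanol.

Before using more sample, transfer a ladder alone with a membrane on each side of the gel, which shows which way it travels. On the real run, load about 20 µg and confirm lanes with Ponceau before blocking.

If Ponceau then looks good but lamin B1 is weak, boil and sonicate the extraction pellet in SDS sample buffer and run that too, since lamins resist mild detergents.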